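Must a real case look perfect? In single-cell sequencing, a deletion should appear in every read from the affected chromosome. Misalignment disguises a few reads, however, so a rule allowing no exceptions loses true deletions.

In mammary cultures, a progenitor should produce a visible organoid. Some produce only tiny clones, which are discovered when seemingly empty wells are replated. Either test misses the real cases that lack the expected appearance.

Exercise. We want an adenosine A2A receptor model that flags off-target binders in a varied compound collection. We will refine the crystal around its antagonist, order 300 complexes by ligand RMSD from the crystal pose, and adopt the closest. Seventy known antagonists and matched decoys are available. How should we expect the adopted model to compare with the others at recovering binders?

Solution. Appearance again decides everything before function is measured. Complexes with displaced ligands correspond to the imperfect deletions and invisible clones, and may include the model that would flag the most binders.

We therefore cannot expect the closest to be best, or even to beat the crystal. A flipped pose or one lacking a standard contact can win, probably because other compounds encounter only the pocket it leaves. Which model wins must be measured.

Keep about 25 by docking and protein-quality scores, ignoring RMSD. Cluster their interaction fingerprints at a Jaccard distance of about 0.6, and test the best scorer of each cluster, however small, beside the crystal. Choose for coverage of the relevant chemical families, then confirm on withheld antagonists.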